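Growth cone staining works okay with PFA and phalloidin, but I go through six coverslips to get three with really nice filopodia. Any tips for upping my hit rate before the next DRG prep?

Your best gain is probably in the first minute of fixation, because filopodia retract when cooled, rinsed or exposed to air. Skip any PBS rinse, take out one plate at a time, and gently add an equal volume of 37°C 8% methanol-free PFA with 8% sucrose in PBS straight into the medium. Leave it for 15 minutes.

After that, keep a little liquid over the cells at every exchange and pipette down the wall. Use 0.1% Triton for just 3–5 minutes, stain for 30 minutes, and lower the coverslip onto mountant without sliding or pressing. If filopodia still look beaded or broken, include 0.1–0.2% glutaraldehyde and quench with fresh 1 mg/ml sodium borohydride. This preserves actin better, though some antibodies dislike it.

The other likely source of variation is the coverslips themselves, so look at each under phase contrast just before fixing. Growth cones that look good alive and poor afterwards point to handling. If they're already small or blunt, acid-wash the glass, rinse the polylysine off thoroughly, and coat with freshly thawed laminin at about 10 µg/ml without letting it dry. Sparse cultures fixed at 16–24 hours give more free tips.

Next prep, fix three your usual way and three by direct addition, noting the order. If the last ones are consistently worst, they're spending too long outside the incubator.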